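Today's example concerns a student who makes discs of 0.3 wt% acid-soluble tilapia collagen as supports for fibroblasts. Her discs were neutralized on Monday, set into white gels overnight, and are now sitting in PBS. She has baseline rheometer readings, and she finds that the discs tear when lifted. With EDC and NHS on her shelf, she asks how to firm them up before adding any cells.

You may remember that these ingredients sometimes call for an unusual recipe. When we use the crosslinkers to turn acidic, dissolved collagen directly into a clear gel, ordinary NHS:EDC ratios make stiffness awkward to tune. There we hold the ratio at 0.1 and work between about 22 and 100 mM EDC, because chemical crosslinks must build the whole network.

But look at what happened on Monday. Her collagen has already assembled into fibrils. She is reinforcing an existing network, so the minimum dose for gelling a solution tells her nothing, and neither does that stiffness calibration.

She should go ahead with a conventional soak. She equilibrates the discs in MES buffer near pH 5.5, then immerses them in fresh EDC and NHS at the concentrations in her standard scaffold protocol. An NHS:EDC ratio around 0.5 is a sensible choice. After a few hours at room temperature, she washes them thoroughly in PBS. Finally, she compares their modulus with her baseline and checks that they survive lifting before she seeds them.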